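A calibration absorbs the peculiarities of the material used to make it, and then attributes them to whatever is measured next.

Consider bacteria swimming through soft agar. Experience with broth suggests that clear medium holds few cells, yet clear agar near a Bradyrhizobium colony can hold a hundred times the extrapolated number. Possibly the thin, hazy layer conceals cells, while some swim ahead of the visible edge.

Gene delivery errs in the opposite direction. A vector coated with the protein BaEV is dosed according to its performance on ordinary human cells, which carry its preferred receptor. On cells with only its alternative receptor, delivery falls far below prediction. Each forecast leans toward the conditions of calibration.

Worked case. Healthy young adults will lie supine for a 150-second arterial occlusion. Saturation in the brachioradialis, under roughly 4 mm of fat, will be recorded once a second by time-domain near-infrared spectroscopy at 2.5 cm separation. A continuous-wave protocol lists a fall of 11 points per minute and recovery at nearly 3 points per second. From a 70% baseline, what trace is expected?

Both rates are being moved between classes of instrument, and will bring the habits of their source along. The continuous-wave device corresponds to the broth and the ordinary cells, and the time-domain device to the agar and the cells missing a receptor. The borrowed figures give a minimum near 43% and a sharp rebound. Against these, a normal trace would suggest incomplete occlusion and poor vascular recovery. This direction is known from measurement alone. Sampled volume and scattering assumptions are plausible explanations, but unproven.

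Because reported rates vary greatly between instruments, start from values for a similar device, geometry and muscle. Here these are about 4 points per minute downward and 1 point per second upward, though they rest on a single design. If the slope holds, the minimum is 70 − (4 × 2.5) = 60%, with a return to baseline in roughly ten seconds and then an overshoot. Confirm these values in a pilot, judging occlusion by the absent finger pulse.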